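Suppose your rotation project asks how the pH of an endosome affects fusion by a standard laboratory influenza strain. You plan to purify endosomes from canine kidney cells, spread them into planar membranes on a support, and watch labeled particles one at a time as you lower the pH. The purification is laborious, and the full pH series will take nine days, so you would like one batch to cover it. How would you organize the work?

Put the endosomes in the refrigerator at 4 °C, and make sure nobody moves them to the freezer. You may have learned to bank membranes at −80 °C for binding assays, but these vesicles have another job to do. They must spread into a bilayer that can fuse. After freezing, they can form an abnormal membrane that captures particles perfectly well yet supports no fusion. We do not know exactly why. You could spend days blaming your virus or your acid buffer.

How long does the refrigerator buy you? Plan on up to two weeks, with fusion falling by about a quarter. That guidance rests on one laboratory's experience with Lassa pseudovirions, so you must check it for influenza and for your cells.

On the first day, confirm that the membrane is smooth and record the fraction of docked particles that fuse at a reference pH. Repeat this daily, and express each test pH relative to that day's reference. If you ever need frozen stocks, first compare a small thawed portion with unfrozen material for both appearance and fusion.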